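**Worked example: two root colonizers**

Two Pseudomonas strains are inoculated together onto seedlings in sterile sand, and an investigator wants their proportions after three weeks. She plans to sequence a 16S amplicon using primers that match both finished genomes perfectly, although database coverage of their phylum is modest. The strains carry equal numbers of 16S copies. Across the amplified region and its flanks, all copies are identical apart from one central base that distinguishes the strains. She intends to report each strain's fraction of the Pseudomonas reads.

Amplification distorts proportions when templates multiply at different rates. If p is a taxon's starting share of gene copies and a is its fold amplification, its read share is pᵢaᵢ / Σ(pⱼaⱼ). In natural soil, a varies among many unknown lineages, and even a group predicted to be poorly covered can exceed the average and become inflated. The direction of error must then be tested, usually by group-specific qPCR on the sequenced extracts.

Here the templates share their primer sites, their length and all but one internal base. Their values of a are effectively equal and cancel, leaving read share equal to starting share. The database figure for the phylum describes organisms that are not being compared, and a qPCR comparison of several primer pairs is unnecessary.

The investigator should therefore follow her plan. She filters the reads for quality, discards plant organelle sequences, assigns reads by the distinguishing base, and divides each strain's count by their sum. Equal 16S copy numbers make these fractions estimates of genome proportions, which she reports with the variation among replicate seedlings.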